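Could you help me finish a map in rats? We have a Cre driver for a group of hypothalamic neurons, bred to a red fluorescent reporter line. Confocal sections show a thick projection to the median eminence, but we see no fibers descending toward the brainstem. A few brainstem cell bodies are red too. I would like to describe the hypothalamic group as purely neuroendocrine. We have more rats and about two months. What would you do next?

I would spend that time on viral tracing before using the word "purely." Axons converge tightly at the median eminence, where even weak label adds up. Fine descending fibers could carry the same label and remain invisible, so your thick projection does not establish that you could see them. The red brainstem cells also make the origin of any branches there ambiguous. Sectioning more reporter rats would solve neither problem.

1. **Label one side strongly.** This is the essential change. Deliver a high-expression, Cre-dependent green AAV to the nucleus unilaterally. A starting recipe from mouse cortex is 200 nL of membrane-bound AAV2-CAG-Flex-ArchT-GFP with three to four weeks of expression. Check its spread and brightness in your first rats.
2. **Make some injections large.** Record the extent of each and compare it with the axons found. An empty brainstem after a small injection tells you little.
3. **Vary the source.** Cover the front and back of the population in different animals, since their outputs may differ.
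4. **Search the destination.** Collect serial sections through candidate brainstem targets on both sides, as well as the descending route. You may see terminal branches even where you cannot follow their parent fibers.
5. **Verify the origin.** Green somata should be reporter-positive and restricted to the intended nucleus on the injected side. Otherwise, the axons could belong to neighboring cells.
6. **Match the claim to the test.** Today you can say, "The reporter revealed no descending axons, which does not rule out a brainstem projection." If the virus also reveals none, list the sites and injection sizes. Add an independent approach, such as single-axon reconstruction with biotinylated dextran amine, before arguing for absence.

The evidence behind this caution is narrow and comes from mouse cortex, so your interpretation may well survive. Comparing the two colors along the descending route will show whether your reporter overlooked anything, although it will not tell you what fraction of the cells project there.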